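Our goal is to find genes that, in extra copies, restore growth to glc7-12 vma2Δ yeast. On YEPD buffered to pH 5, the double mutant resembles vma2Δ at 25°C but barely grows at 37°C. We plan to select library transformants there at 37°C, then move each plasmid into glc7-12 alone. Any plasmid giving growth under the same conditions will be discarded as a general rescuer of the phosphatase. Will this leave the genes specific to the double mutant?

A transformant's growth reflects its host's baseline plus the plasmid's effect. Growth identifies rescue only if that baseline is near zero.

On pH 5 YEPD it is not, because the medium suppresses glc7-12, as it does rsp5-1. The single mutant should grow at 37°C even with empty vector, so your filter would discard nearly every hit.

The initial selection remains useful. If the single mutants have fitnesses a and b relative to wild type, independence predicts a × b for the double mutant. Both singles grow here, so very poor double-mutant growth, well below that product, reveals an interaction.

It follows that the two stages need different plates. Keep pH 5 for the selection, after comparing all four genotypes on it. Run the filter on unbuffered YEPD at 37°C, and call a plasmid a general rescuer only if it outperforms empty vector. Because suppression has only qualitative support, first spot the empty-vector strain and wild type on both media at both temperatures. Treat the remaining hits as candidates, since rescue could itself depend on the medium.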